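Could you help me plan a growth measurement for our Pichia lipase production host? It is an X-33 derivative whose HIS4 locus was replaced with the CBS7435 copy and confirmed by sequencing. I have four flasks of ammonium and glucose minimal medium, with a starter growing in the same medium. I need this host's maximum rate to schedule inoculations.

Your setup is fine. Ordinary X-33 needs histidine in starter and flasks to reach full speed because its His4 carries C557G, but your verified replacement has removed that defect.

Inoculate the medium you have at an OD600 near 0.1 and read it every hour. Regress ln(OD) on time over the exponential interval for each flask, then average the four slopes.

Report the value under your host's name. Its 70-odd other GS115 mutations would favor CBS7435 for a wild-type reference, but your schedule depends on the strain you actually grow.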